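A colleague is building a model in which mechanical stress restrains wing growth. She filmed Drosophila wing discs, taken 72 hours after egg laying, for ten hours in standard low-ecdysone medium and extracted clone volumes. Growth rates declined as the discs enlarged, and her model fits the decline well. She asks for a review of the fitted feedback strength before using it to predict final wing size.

The fitted feedback may be absorbing a culture artefact. Young discs can slow in this medium while looking normal, possibly because adenosine is no longer cleared by the larva. Before predicting size, repeat the recordings with 8.3 ng/ml adenosine deaminase from dissection, alongside vehicle-treated siblings, and compare late volume growth and mitoses. That control matters because the enzyme's benefit is only qualitatively documented. If the decline eases, refit using the supplemented discs. If it persists, check oxygen, compression and insulin signalling before calling it intrinsic. Methoprene reportedly offers no help.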